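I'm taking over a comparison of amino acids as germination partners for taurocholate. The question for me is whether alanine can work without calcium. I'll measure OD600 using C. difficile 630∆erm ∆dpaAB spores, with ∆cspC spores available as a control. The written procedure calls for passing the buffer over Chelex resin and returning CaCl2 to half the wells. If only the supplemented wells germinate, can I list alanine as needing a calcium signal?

I couldn't, because the resin would strip the background as well as leaving calcium unsupplied. With glycine in HEPES-saline, this strain background germinates without added calcium or its calcium dipicolinate store, yet 2–10 µM EGTA inhibits it. Depletion affects every process that uses the metal, so it can't isolate signaling. The block is established for EGTA with glycine, and I can't assume it carries over to Chelex or alanine.

My first check will be one batch of store-free spores with 0.2% taurocholate and 50 mM glycine, in treated and ordinary buffer. If only ordinary buffer supports germination, the treatment is creating the negative. I'll then repeat that pairing with alanine.

Even glycine gives only a 10–15% hourly drop, so I'll track settling with ∆cspC and confirm faint responses by SleC cleavage.

Separately, if alanine works, I'll titrate EGTA for the lowest largely blocking dose and compare no addition, EGTA, equimolar CaCl2, and both. The entry in my amino acid table will come from ordinary buffer, headed "no added calcium."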